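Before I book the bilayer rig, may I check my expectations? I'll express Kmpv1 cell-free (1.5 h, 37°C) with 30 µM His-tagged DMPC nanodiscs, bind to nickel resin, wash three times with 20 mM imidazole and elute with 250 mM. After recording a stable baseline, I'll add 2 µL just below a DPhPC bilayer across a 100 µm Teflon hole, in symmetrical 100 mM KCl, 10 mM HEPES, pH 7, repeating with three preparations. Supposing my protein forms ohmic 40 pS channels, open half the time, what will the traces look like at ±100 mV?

Nanodisc delivery relies on a protein folding and assembling without cellular machinery, then transferring into the bilayer. Kmpv1 is a very small viral potassium channel of the Kcv type, whose simple, self-assembling tetramers suit this approach. The tag is on the scaffold, so empty discs will also be purified.

Those discs, or carried-over imidazole and lysate, could conceivably disturb the membrane. To mislead, however, they would have to produce repeated, uniform steps of several picoamperes across three preparations. Washing removes most lysate, the 2 µL is greatly diluted in the chamber, no detergent is involved, and DPhPC bilayers are robust. Occasional irregular spikes are more plausible than convincing gating, and a no-template preparation would show this background.

One channel should therefore give rectangular steps of 40 pS × 100 mV = 4 pA, from the closed baseline to +4 pA at +100 mV and to −4 pA at −100 mV, reversing at 0 mV. These should stand clear of noise with filtering around 1 kHz, although very brief events will be clipped. Dwell times will vary randomly, giving two histogram peaks of equal area and a mean current of ±2 pA. Multiple insertions will produce a staircase, with two independent channels occupying 0, 4 and 8 pA in a 1:2:1 ratio.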